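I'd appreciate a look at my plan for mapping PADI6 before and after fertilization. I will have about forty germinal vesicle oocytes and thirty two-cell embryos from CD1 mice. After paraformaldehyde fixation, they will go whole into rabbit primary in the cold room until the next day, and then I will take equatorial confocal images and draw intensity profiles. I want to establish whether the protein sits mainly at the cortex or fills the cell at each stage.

Replace the cold-room night with one hour at room temperature, starting on the day you fix. Overnight primary gives PADI6 a false cortical ring at both stages, which would decide your question wrongly. In oocytes, a night in buffer beforehand can do likewise.

Give fresh cells 30 minutes in 4% paraformaldehyde, a wash, and 30 minutes in 0.5% Triton X-100. Follow with three five-minute washes in PBS with 1% BSA and 0.5% normal goat serum. Apply primary and then secondary for an hour each at room temperature, washing after each, and mount.

Findings vary among laboratories, so reserve two portions of one fixed batch. Stain one overnight, delay the other's short stain by a night in buffer, and image everything identically. Rings limited to those portions implicate the schedule.

Expect promptly stained cells to fill with signal. Slight apical brightening in embryos may be genuine, since lattices are denser there. Draw your profiles from the same-day cells, and confirm any cortical enrichment in sections before reporting it.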